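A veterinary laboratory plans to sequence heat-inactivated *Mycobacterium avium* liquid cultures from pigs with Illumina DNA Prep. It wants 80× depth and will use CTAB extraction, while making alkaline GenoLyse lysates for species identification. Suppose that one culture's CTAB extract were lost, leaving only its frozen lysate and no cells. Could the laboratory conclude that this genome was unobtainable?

The verdict would rest entirely on the sample's treatment history. That is unreliable evidence, because the particular feature that an assay detects may endure conditions that wreck much else. In frozen brain sections, for example, soluble fluorescent proteins disappear, while those fused to proteins threaded repeatedly through the membrane remain visible even after solvent dehydration.

Here the treatment is alkali, and the feature is the double-stranded DNA required for tagmentation. Assuming total denaturation could cost the laboratory a recoverable genome.

For primary tuberculosis cultures, GenoLyse followed by precipitation and bead clean-up can perform comparably to CTAB, by an unknown mechanism. For frozen *M. avium* lysate, success is only a suspicion, so test first with a stored lysate from a culture already sequenced. Precipitate 190 µL of cleared lysate with 19 µL of 3 M sodium acetate and 1 mL of cold ethanol for an hour at −20°C. Pellet, wash, redissolve and clean with an equal volume of AMPure XP beads. Yield won't settle the question, as tuberculosis extracts in Xpert buffer fail despite high readings. PCR flags those, so screen for a roughly 600 bp *M. avium* target and then sequence. If mapping and depth approach the CTAB result, process the irreplaceable lysate identically.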